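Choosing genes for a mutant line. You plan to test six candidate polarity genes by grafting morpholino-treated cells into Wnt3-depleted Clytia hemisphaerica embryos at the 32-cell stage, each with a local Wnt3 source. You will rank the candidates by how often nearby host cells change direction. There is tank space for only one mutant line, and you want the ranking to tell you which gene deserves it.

A ranking based on all survivors may reflect how well the surgery went. Very roughly a third of grafts integrate poorly, protrude as rosettes and act as aboral poles, turning host cells even without a candidate knockdown.

Make matched control grafts that omit only the candidate morpholino. Before looking at polarity, take cortical actin z-stacks of uncompressed embryos and compare side views with ungrafted epithelium. Record protrusions, rosettes and elongated border cells for each treatment. Exclude protruding grafts, and rank using flush ones far from the Wnt3 source, since a negative result near it tells you nothing.

For each host cell, subtract the basal body position from the apical centroid and calculate atan2(Δy, Δx). Offsets under 1 µm count as unpolarised. Compare circular means on the graft's oral, lateral and aboral sides, with embryos as replicates. Strabismus and Flamingo knockdowns reverse only aboral neighbours, although other genes may differ. Should flush controls also turn the host, injected mosaics are worth trying.

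Give the tank space to the gene whose flush, distant grafts differ most convincingly from their controls.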